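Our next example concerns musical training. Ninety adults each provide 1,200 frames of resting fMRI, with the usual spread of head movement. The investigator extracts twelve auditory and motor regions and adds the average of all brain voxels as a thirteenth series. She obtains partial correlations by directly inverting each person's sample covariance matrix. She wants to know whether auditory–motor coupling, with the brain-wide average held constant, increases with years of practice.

Does she need to regress out that average separately? Recall when the distinction matters. With graphical lasso, particularly at about 5–25% density, graph metrics depend on motion, and an extra global node fails to reduce that dependence as prior regression does. The penalty may be responsible.

Now look at her estimator. She inverts the sample covariance directly, so nothing is penalized. She has far more frames than series, and the whole-brain average includes tissue outside her twelve regions, so it isn't simply a combination of them. Here, conditioning on the thirteenth series gives exactly the same regional partial correlations as regressing it out first. That is an algebraic identity.

She can therefore proceed as planned. Calling the inverse matrix P, she computes each partial correlation as −Pij/√(Pii·Pjj), applies the Fisher transformation, and relates the auditory–motor values to years of practice. She includes mean head displacement as a covariate, as she ordinarily would. A separate global regression would only hand her the same numbers again.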